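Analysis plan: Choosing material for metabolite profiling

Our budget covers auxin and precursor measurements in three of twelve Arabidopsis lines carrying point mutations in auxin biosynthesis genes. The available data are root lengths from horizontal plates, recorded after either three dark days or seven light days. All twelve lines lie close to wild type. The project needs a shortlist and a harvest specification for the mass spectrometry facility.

**Basis for selection.** We will not rank lines on the existing lengths. Those conditions leave even the known auxin-deficient mutant wei8 (taa1) looking roughly normal, so the ranking could largely reflect noise. We will regrow the lines on vertical plates for three days in darkness followed by four in continuous light. This gives wei8 the disturbed gravitropism and degenerating meristems usually associated with wei8 tar2. Horizontal plates reveal much less, even on that schedule.

**Growth.** Every replicate plate will carry wild type, wei8 and test lines in one row on MS with 1% sucrose and about 1% agar. Seeds will receive three days at 4°C and two hours of light before the seven days of growth at about 22°C.

**Measurements.** Photographs of undisturbed plates will provide root length and the following score, which falls below one as roots wander.

Vertical growth index = downward distance from root base to tip / root length

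Confocal images of propidium iodide-stained tips will provide meristem size and the proportion of degenerated meristems.

**Acceptance.** A run counts only if wild type grows downward with orderly tips and wei8 clearly loses direction and shows degeneration. Otherwise, we will test orientations and light schedules on these two genotypes and adopt the most discriminating combination. The vertical effect is documented mainly by images of one mutant, so our controls must establish its size and penetrance.

**Shortlist and harvest.** We will choose up to three lines that differ consistently from wild type on the same plates, prioritizing direction and degeneration. Roots for profiling will be grown under the accepted conditions, so that the chemistry corresponds to the phenotype. We will attribute defects to auxin shortage only after measurement or rescue supports it.

**Reporting.** Each figure will state orientation and light history. Lines that remain normal may still have defects in other conditions, tissues or stages.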